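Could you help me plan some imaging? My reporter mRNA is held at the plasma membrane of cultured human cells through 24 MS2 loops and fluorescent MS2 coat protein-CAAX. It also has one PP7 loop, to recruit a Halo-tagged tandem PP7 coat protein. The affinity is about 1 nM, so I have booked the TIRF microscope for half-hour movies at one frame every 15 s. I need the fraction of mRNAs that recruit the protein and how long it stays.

Expect each protein to stay only a few seconds despite that affinity, with others taking its place later. Frames 15 s apart would miss most visits and make successive molecules look like one. Collect two kinds of movie.

For dwell, label sparsely with about 1 nM far-red Halo ligand. Take 100 ms exposures roughly every 0.3 s, then adjust the interval to a tenth of your pilot's mean dwell or less. Segment traces into on and off states with minimal gap bridging. Fit the on times, allowing for the detection limit and truncated tracks.

For recruitment, use about 100 nM ligand and image every 2 s for 5 min, exposing protein for 500 ms and RNA for 300 ms. Count an mRNA if it colocalises for at least 8 s even once, and report cells with more than 15 mRNAs. Keep that cutoff out of the dwell analysis.

Finally, check that laser power barely changes dwell and that a weaker loop shortens it. If so, protein vanishing from a visible RNA has dissociated.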